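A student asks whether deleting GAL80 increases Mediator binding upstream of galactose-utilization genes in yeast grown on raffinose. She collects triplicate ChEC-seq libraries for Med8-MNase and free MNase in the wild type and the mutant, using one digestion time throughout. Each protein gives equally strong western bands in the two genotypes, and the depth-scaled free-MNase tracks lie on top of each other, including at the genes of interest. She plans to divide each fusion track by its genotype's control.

Question 1. Under what conditions would her planned division mislead her, and do they hold here?

Answer. It misleads when a mutation changes the control itself, by altering expression of free MNase or the accessibility of the chromatin it cuts. Such differences can survive depth scaling. A k-fold rise in the control alone lowers log2 enrichment by log2(k), although binding is unchanged. That would call for referencing each upstream region to its gene's accessible, unbound transcription end site in the same library. Here, however, the protein levels match and the control tracks coincide. Her denominator is stable, so she should divide by free MNase as planned.

Question 2. How should she carry out the calculation?

Answer. She first defines her gene set, before viewing the binding differences. In every library, she sums signal over the 500 bp upstream of each transcription start site, taking strand into account, and converts the sums to counts per million. She checks that the triplicates agree, averages them, and sets aside genes with too few control reads for a steady ratio. For each genotype, she calculates enrichment as log2(fusion upstream signal/free-MNase upstream signal). Finally, she subtracts wild-type enrichment from mutant enrichment and plots the differences for her chosen genes beside those for all other genes.

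Question 3. How should she interpret a positive difference at the galactose genes?

Answer. If it clearly exceeds the variation among replicates, she can read it as increased Mediator enrichment. A difference of 1 would mean twice the enrichment over background. A falling denominator cannot explain it, because the controls match at those genes, and the blot gives no sign of extra fusion protein. The value is still relative and does not tell her what fraction of promoters is occupied. ChIP at a few of them would provide independent confirmation.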